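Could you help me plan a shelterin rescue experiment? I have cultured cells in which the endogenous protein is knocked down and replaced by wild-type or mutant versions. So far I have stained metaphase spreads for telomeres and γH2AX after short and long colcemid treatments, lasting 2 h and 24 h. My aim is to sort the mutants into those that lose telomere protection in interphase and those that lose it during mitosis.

Add untreated interphase nuclei for every allele, and count their γH2AX-positive telomeres directly. Your short treatment stands in for interphase only while mitotic deprotection keeps its usual delay of roughly four hours. Shelterin itself influences that delay, and a single change in TRF2 appears able to cut it.

Run control, knockdown plus vector, wild-type rescue and mutant lines together. In each of three biological replicates, score 45 nuclei per line, plus 15 metaphases after 2 h and 30 after 24 h of 100 ng/mL colcemid. Trust a negative nuclear result only if knockdown increases nuclear foci and wild type reverses the increase.

Within each assay and replicate, subtract the wild-type rescue mean from the mutant mean. Never subtract nuclei from spreads, which resolve foci differently.

A surplus in nuclei means early metaphase foci may be partly inherited. A surplus at 2 h with normal nuclei points to accelerated mitotic deprotection. A surplus confined to 24 h means prolonged arrest is still needed, so subtracting the two time points remains reasonable.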